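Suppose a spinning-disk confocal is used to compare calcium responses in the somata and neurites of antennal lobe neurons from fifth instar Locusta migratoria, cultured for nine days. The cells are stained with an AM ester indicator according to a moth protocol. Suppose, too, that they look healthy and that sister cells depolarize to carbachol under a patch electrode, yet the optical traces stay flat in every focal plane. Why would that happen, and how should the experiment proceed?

Several common AM ester calcium dyes give little usable cytosolic signal in cultured migratory locust neurons. Responsive cells can therefore look silent, whichever microscope is used.

To see what follows, split the light from a region into two terms: F = U + D × b(Ca). Here U is all light that does not follow cytosolic calcium, D is the amount of working cytosolic dye, and b is its calcium-dependent brightness. A stimulus produces ΔF = D × Δb. This product approaches zero either when calcium stays constant or when working dye is scarce. Optical sectioning reduces U but cannot increase D.

The reason these dyes fail has not been established. The neurons may shift them into compartments and expel them, take up too little, or cleave the esters incompletely. The procedure is the same in each case.

First, obtain a usable D, which chiefly means changing the dye. Cal-520 AM gives clear cholinergic responses in fifth instar antennal lobe neurons cultured for a week or longer. That choice rests on successful use, without a matched ranking of dyes. Wash for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then load with 8 µM Cal-520 AM in the same medium for 90 minutes at 30 °C.

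Second, measure the unknown Δb. Record a baseline, vehicle and 10 µM carbachol with fixed confocal settings.

Third, force Δb to be large by finishing with 5 µM calcimycin, a calcium ionophore, in calcium-containing medium. A clear rise shows that the dye reports calcium, although small transients could still escape it. Without a rise, the earlier flat trace is uninterpretable, and the cause remains open.

Load new dishes with Cal-520 AM, and compare somata with neurites wherever both respond to calcimycin.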